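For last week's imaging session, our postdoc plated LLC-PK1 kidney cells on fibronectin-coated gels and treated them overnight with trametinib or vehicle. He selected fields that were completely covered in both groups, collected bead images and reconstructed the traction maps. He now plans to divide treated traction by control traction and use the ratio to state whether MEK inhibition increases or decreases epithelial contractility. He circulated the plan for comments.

Repeat the experiment with both groups at about 80% coverage and at full closure, side by side, with equal culture and dosing times. Controls can relax to roughly a third of their traction on closing while inhibited cells hold steady, reversing the comparison. Calculate ln(treated/control) separately for each state, then their difference and its confidence interval across experiments. Plot absolute traction to see which group shifts. If only controls do, report a missing confluence-associated drop. Support for this pattern is still slim, but his present ratio describes closed sheets only.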